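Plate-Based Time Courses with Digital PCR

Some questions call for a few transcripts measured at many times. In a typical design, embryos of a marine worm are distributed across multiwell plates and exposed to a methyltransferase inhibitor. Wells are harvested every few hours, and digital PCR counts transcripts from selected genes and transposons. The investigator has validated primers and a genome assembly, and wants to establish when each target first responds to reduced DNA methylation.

Precise transcript counts cannot show whether a drug demethylated anything, and potency in mammalian cells is a poor guide. In Owenia embryos, decitabine prevents cleavage, 5-azacytidine causes damage without detectable demethylation, and zebularine trims methylation by a few percent. In Nematostella, all three analogs are toxic, while GSK-3484862 removes most methylation and leaves embryos looking normal. Establish the treatment locally before starting the time course.

1. Verify that the species has CpG methylation. A DNMT1 gene is insufficient evidence.

2. Plate several inhibitors together with matched solvent wells, using the intended stages. Include zebularine at 10, 25, 50 and 100 µM and GSK-3484862 at around 5 µM, whose usefulness in annelids is not established.

3. Score first cleavage, gastrulation, survival, size, gut, ciliary band, apical organ and chaetae. Tally arrested or disorganized embryos apart from immature but patterned larvae.

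4. Perform shallow enzymatic methyl sequencing, with conversion controls, on at least three independent crosses. This is the decisive measurement. Divide methylated CpG calls by total CpG calls. Control minus treated gives absolute loss, and dividing that by the control gives relative loss. Report both.

5. Select the lowest dose that repeatedly lowers methylation while retaining gastrulation and the body plan. Demanding a halving, or flawless larvae, could eliminate the only usable treatment.

6. For 80% power to detect the loss, use about 8(s/d)² + 2 crosses, where d is the expected loss and s is the standard deviation of paired differences. If s equals d, that means ten crosses. Wells from one cross count once.

7. Recheck global methylation during the time course. Analogs cause scattered loss, so individual regions may never reach significance.

8. Check that responding targets were methylated in controls, since other responses suggest indirect or off-target effects. Distinguish intergenic transposons from copies transcribed with host genes.

Even a successful inhibitor can be toxic, so causal conclusions require independent support, such as genetic disruption of DNMT1.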